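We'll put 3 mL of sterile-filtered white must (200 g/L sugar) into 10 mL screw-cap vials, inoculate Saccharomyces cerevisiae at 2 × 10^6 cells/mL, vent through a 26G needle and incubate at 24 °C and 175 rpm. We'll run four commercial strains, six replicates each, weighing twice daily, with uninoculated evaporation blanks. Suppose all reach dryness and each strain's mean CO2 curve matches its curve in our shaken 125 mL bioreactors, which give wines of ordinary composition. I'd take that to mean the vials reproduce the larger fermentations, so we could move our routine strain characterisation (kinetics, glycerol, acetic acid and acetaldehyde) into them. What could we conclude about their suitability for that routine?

Matching curves would show that sugar is fermented at similar rates. Each vial holds 0.6 g of sugar and should lose about 0.29 g as CO2, which is easily weighed, and your blanks cover evaporation. However, acetic acid and acetaldehyde account for so little carbon that either could double without visibly changing those curves, so it matters whether anything in the vials would shift them.

Acetaldehyde is volatile, which makes stripping a candidate. But both vessels release about 50 mL of CO2 per mL of must, so that loss should be broadly similar.

Oxygen does not scale so neatly. Assuming you close the vials in air, 7 mL of headspace contains about 2 mg, equivalent to over 600 mg per litre of must, when additions of around 10 mg/L can alter yeast metabolism. CO2 will flush much of it out, but shaking will keep the shallow liquid aerated until then. The needle also admits oxygen. With a bore near 0.26 mm and a length of 1 to 2.5 cm, diffusion could supply up to 1 to 2 mg a day. Vigorous CO2 outflow opposes this, but that protection fades towards dryness, just before you would sample. Your bioreactors hold about forty times more liquid, so a similar leak would matter far less.

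That exposure could raise acetaldehyde through ethanol oxidation and shift acetic acid and glycerol through the cells' redox balance, possibly differently for each strain. Results on such shifts in small shaken vials are mixed between labs. Late oxygen entry would barely affect the weight curves, and the ordinary composition of the bioreactor wines tells you nothing about the vial wines.

You could therefore conclude that the vials suit CO2 kinetics for these strains in this must, while their suitability for metabolites remains unproven, with acetaldehyde most at risk. Move the kinetics over, but keep the three metabolites in the bioreactors until a side-by-side comparison of all four strains, sampled at your intended routine harvest time, shows agreement.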